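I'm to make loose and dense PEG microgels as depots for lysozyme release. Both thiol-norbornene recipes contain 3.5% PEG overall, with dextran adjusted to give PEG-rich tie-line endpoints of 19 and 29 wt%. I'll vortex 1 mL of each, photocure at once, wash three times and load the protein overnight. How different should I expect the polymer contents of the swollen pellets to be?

My two design numbers describe liquids at rest, yet I'll be solidifying them straight after shaking. Anything fixed faster than it can settle keeps the state it was caught in, and agitation may have pushed two partly miscible liquids toward their common average.

Here the vortex does the pushing and the lamp does the fixing. The average is 3.5% in both tubes, so I should expect similar pellets. If the release curves then overlapped, I could conclude that polymer content doesn't affect release, without ever having varied it.

With vortexing and immediate curing, pellet polymer content follows overall PEG roughly linearly, rather than the endpoint, probably because the phases partly homogenize. The response is less than proportional, so I need a wide spread. I'll use 2.2, 3.5 and 5.3% PEG, with enough dextran to stay well inside the two-phase region and keep the dextran-rich phase in excess. Each tube goes under the lamp before I mix the next, since a long wait raises polymer content. Before loading any protein, I'll measure washed, identically packed pellets by thermogravimetry and assign "loose" and "dense" from those values.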